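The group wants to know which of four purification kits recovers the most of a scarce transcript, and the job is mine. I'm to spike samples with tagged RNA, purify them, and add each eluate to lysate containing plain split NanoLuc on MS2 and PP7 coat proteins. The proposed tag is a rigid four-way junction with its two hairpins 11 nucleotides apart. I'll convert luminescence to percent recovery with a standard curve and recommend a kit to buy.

My ranking depends on the tag producing light, and this one is the wrong choice. An 11-nucleotide spacer abolishes signal in this junction in lysate. All four kits could appear to recover nothing, and my standard curve would be flat. Distance wouldn't have warned me, since 3 nucleotides is bright and even 21 gives some signal.

I'll change the spike to carry M-3-P, with MS2 followed by a 3-nucleotide spacer and then PP7. Swapping the hairpins would also leave it dark. SmBiT belongs on the MS2 coat protein and LgBiT on the PP7 coat protein. This combination needs no spacer screen, though a different reporter, scaffold or spacer would mean comparing lengths by measured light.

Next I'll titrate the RNA, including no-RNA and binding-defective controls. Too much RNA lowers signal, which could make the best kit look poor, so eluates must fall on the rising part of the curve. Reading two dilutions will help confirm that. I'll order the M-3-P spike and rank the kits by recovered RNA divided by input.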